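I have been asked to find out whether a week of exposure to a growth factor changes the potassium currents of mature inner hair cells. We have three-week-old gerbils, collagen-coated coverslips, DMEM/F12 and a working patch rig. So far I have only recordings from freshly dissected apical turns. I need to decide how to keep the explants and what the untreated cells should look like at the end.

The cells should stay recordable for at least eight days, but I cannot assume they will stay mature. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains the adult state. In ordinary medium I should expect fast BK current to vanish by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier I_K1 should return, reaching about 100 pA by day 8. Against my fresh recordings alone, all this would look like a growth factor effect.

I will therefore buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, checking the concentration in our medium. That increases resting transducer current and should preserve more BK. Vehicle controls will spend the same week in culture.

I will read BK near −25 mV, 0.7–1 ms after stepping from −84 mV, and look for inward current that activates on hyperpolarisation from −64 mV. These timings rest on few cells, so I will check my own controls on days 5 and 8.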